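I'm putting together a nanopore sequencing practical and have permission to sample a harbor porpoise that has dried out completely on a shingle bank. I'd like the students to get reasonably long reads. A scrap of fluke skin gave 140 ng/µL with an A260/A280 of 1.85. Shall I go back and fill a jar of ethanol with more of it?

Go back for deep back muscle, and freeze it bagged at −20 °C without ethanol. Your 140 ng/µL does not predict read length. In mummified dolphins, frozen muscle can hold longer DNA than skin or ethanol-stored muscle, despite skin's better yield and purity. Take several extractions' worth, since each may be dilute.

Results vary between labs, and porpoises may differ, so run the muscle DNA beside your skin extract on a gel before choosing. Expect modest read lengths either way, and use a brief run to confirm that the reads are porpoise.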